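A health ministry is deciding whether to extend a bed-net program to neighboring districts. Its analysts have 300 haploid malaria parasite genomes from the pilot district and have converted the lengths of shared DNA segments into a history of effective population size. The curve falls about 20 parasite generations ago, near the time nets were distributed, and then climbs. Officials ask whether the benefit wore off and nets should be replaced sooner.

An ancestor g generations back implies 2g meioses, so segments average 100/(2g) cM. Generation 20 thus suggests 2.5 cM segments. However, IBDNe fits generations jointly, so accurately called segments younger than 1.5 generations can also depress that point. Averaging about 50 cM, they survive higher cutoffs, which degrade older estimates. Removing them shrinks simulated dips substantially, but field ages are unknown. Instead, calculate shared length over map length and refit after progressively pruning through 0.5 to 0.25. Labs report mixed results, so test this unvalidated proxy by simulation. Changing the replacement schedule requires independent evidence.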